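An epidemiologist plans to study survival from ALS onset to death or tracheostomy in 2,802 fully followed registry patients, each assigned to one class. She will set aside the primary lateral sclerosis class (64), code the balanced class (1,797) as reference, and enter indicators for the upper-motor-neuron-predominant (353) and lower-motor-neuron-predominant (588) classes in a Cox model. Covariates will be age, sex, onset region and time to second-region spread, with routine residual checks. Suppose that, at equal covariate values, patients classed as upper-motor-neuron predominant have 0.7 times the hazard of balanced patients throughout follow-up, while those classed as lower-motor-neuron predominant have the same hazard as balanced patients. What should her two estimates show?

A Cox coefficient responds to who dies or undergoes tracheostomy among the patients still at risk at each event time. Each class indicator therefore compares that class with balanced patients at equal covariate values, which is exactly the comparison for which the hazards are specified.

Setting aside primary lateral sclerosis might seem capable of manufacturing a separation. However, the classes are mutually exclusive, so removing those 64 patients changes the membership of none of the other three. Had they been included with their own indicator, they would have influenced the other estimates only slightly, through the shared baseline hazard and covariate coefficients. Distortion would be more likely if these long survivors were folded into the upper-motor-neuron group. If that group had no real advantage, its estimate would sit near 1 despite the exclusion.

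Time to second-region spread could hide part of a class difference, since slower spread may be one route to longer survival. It is also learned after onset, which limits any causal or at-onset predictive reading. However, the stated 0.7 already holds at equal values of that covariate, so adjustment will not shrink it further. An unadjusted ratio could differ. The effect is also constant throughout follow-up, so the class terms satisfy proportional hazards.

With 2,738 patients analysed, and assuming that most reach the endpoint, the standard errors of the log hazard ratios should be roughly 0.06 to 0.07 and 0.05. She should find a hazard ratio near 0.7 for the upper-motor-neuron-predominant class, with a rough 95% interval of 0.62 to 0.80, clearly below 1. The lower-motor-neuron-predominant estimate should be near 1.0, with a rough interval of 0.90 to 1.10, and will most likely be indistinguishable from the balanced class.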